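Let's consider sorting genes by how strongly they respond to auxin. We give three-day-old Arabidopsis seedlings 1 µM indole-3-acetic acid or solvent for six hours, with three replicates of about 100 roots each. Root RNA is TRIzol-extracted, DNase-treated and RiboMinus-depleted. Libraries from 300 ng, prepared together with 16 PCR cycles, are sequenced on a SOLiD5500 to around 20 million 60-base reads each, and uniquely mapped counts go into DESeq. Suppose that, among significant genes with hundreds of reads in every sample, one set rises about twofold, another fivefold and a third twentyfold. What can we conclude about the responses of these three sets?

A gene's read count reflects its transcript abundance multiplied by the efficiency with which we extract, amplify, sequence and map that transcript. These efficiencies vary considerably with length, GC content and sequence uniqueness, so we might wonder whether they could scramble our ranking. However, a fold change compares each gene with itself. If a transcript is recovered half as efficiently as another, it is recovered that way in both auxin and solvent samples, and the factor cancels. DESeq's normalisation accounts for differences in library depth.

To reorder our sets, a bias would have to differ between treatments, consistently across replicates, by roughly the 2.5-fold or fourfold gaps that separate them. Libraries prepared together from equal inputs with the same 16 PCR cycles give us no reason to expect that. Nor are we dividing by counts near zero. With hundreds of reads in every sample, counting error is roughly 10% or less per library, and three replicates of about 100 pooled roots further steady the estimates. Two genes at 4.8-fold and 5.2-fold might swap places, but sets this far apart will not.

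We can therefore conclude that the three sets really differ in response strength. After six hours of auxin treatment, their transcripts have risen in relative abundance in the root by about twofold, fivefold and twentyfold, and we can sort them as weakly, moderately and strongly induced.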